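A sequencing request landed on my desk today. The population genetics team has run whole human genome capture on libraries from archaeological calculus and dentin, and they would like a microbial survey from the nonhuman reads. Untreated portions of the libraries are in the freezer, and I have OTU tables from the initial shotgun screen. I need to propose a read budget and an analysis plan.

My first instinct is to extrapolate from the screen, since captured calculus usually remains over 99% nonhuman and keeps its proportion of 16S hits. But that could leave me with half the data I promised. The loss appears later, at OTU picking, where far fewer of those hits may be accepted. The reason isn't established, and I can't count on capture's preference for longer fragments to help.

First comes the forecast, N × p × r: captured 16S reads, times the shotgun assignment rate, times the ratio of captured to shotgun rates. I'll pencil in 0.5 as the ratio for calculus and 0.15–0.3 for dentin.

That makes the calculus budget about double what shotgun libraries would need. I should warn the team now that dentin may be too sparse to use.

Next I want our own ratio. Those defaults have a narrow basis, just one RNA-bait protocol with one capture round, and they may not transfer. The frozen portions let me sequence several libraries both ways and analyze them with identical settings. The 16S proportion and the assignment rate get separate columns.

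Before approving the deep run, I'll look at duplicates, which can climb something like fifty-fold with capture. There is no sense paying to reread the same molecules. Wherever assignment is down, I'll also screen the rejects for human sequence, low complexity, and chimeras.

Last, I'll pick a rarefaction depth from the reads actually assigned and compare the paired profiles there. For calculus I expect much the same phylum picture from fewer reads. That would not justify merging the two data types for genera, diversity, or function, so each of those gets its own check.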